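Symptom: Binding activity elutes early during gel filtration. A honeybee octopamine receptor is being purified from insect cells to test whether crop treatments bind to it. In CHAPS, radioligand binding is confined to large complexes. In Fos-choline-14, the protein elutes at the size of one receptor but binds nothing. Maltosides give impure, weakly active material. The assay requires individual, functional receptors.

The likely cause is that CHAPS leaves lipid-protein complexes incompletely dissolved, while Fos-choline-14 disperses them at the cost of activity.

To correct this, use both, and never let CHAPS outweigh Fos-choline-14. Extract at 2 mg/mL membrane protein in 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v). Clear at 100,000 × g for 45 minutes, then carry out affinity purification and gel filtration with 0.1% of each. Maintain a stabilizing ligand throughout, along with cholesteryl hemisuccinate at a tenth of the detergent weight.

Do not wash the harsher detergent away or raise CHAPS to its customary 0.5–1%. Buffers dominated by CHAPS favor the large complexes you are trying to remove. A small dose can protect binding even far below its critical micelle concentration of roughly 0.5%, since the other detergent forms the micelles.

These amounts come from the melatonin receptor MT1 made in yeast and may not transfer to an insect protein. If necessary, fix Fos-choline-14, vary CHAPS, and adopt the lowest level at which the monomer fraction retains binding. Confirm particle size by negative-stain microscopy.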